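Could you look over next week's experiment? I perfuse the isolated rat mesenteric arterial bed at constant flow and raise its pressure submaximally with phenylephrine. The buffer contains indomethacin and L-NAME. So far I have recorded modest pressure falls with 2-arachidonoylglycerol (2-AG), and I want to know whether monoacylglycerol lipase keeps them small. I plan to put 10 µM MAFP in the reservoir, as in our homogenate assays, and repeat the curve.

Cut the MAFP to 30 nM, and confirm that it leaves pressure steady without 2-AG. Compare it with vehicle in constricted beds over a whole run, going lower if pressure sags.

Above roughly 30 nM, MAFP can itself relax rat mesenteric arteries, and you propose about 300 times that. The resulting fall could imitate enhancement or use up your measuring range. More phenylephrine would not make it interpretable. Evidence for the exact ceiling is slight, so trust your check in the bed.

Perfuse for 40 minutes to let covalent inhibition develop, then step 2-AG from 1 nM to 10 µM. Calculate relaxation as 100 × (constricted pressure − current pressure)/(constricted pressure − basal pressure). Compare curve areas, or pEC50 values if you reach plateaus.

Because MAFP blocks several hydrolases, repeat in fresh beds with 300 nM JZL184, including its own pressure check. Anandamide responses should not grow, and 3 µM capsazepine should largely suppress the 2-AG response. Should enhancement fail to appear, perfuse longer or confirm inhibition biochemically before increasing either drug.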